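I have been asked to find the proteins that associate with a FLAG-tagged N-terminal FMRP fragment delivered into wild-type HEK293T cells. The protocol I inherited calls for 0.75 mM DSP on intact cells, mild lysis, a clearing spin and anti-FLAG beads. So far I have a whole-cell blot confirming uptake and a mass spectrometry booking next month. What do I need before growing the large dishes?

I should start near 10 µM DSP and titrate from 0.5 to 100 µM. At 0.5–1 mM, I can expect most of this bait to pellet, probably because crosslinking ties its RNA-protein assemblies into networks. The soluble window lies about 100-fold lower, around 1–10 µM. Halving my inherited dose three times would leave me near 94 µM, still far above it.

My pilot will use 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. I will make fresh 10 mM DSP, which is 4.04 mg/mL in dry DMSO, and prepare a 100× stock for each dose. Cell density and volume must stay constant, with matching conditions at scale-up, because reagent per cell may matter.

Washed cells will get 30 minutes of DSP in PBS at room temperature, then 15 minutes in 20 mM Tris, pH 7.5. I will lyse them in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol, spin, and save both fractions.

Next I will run equal cell equivalents on a reducing gel and blot for the fragment and its partner, endogenous FMRP. For each, I will plot pellet signal divided by soluble signal against dose. I want the highest dose before either ratio climbs clearly above its untreated value. If 0.5 µM already raises it, I will go lower.

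Soluble bait might simply be uncrosslinked, so I will look for larger species on a non-reducing gel and compare partner recovery with and without DSP. That matters because these doses rest on limited experience, and their benefit over omitting DSP is unproven.

Once bait enrichment is confirmed, I will submit at least three replicates, scored against identically crosslinked cells given no fragment. My hits may still include indirect or RNA-bridged partners. Any change of bait, bait level or lysis buffer means another pilot.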